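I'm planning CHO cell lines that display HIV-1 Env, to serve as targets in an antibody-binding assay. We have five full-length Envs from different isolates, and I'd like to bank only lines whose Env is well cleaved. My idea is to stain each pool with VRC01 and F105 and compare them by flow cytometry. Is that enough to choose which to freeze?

The usual VRC01/F105 ratio becomes uninformative when both signals approach background. On transfected 293T cells, well-expressed JRCSF Env behaves as efficiently cleaved yet scarcely stains with VRC01 or b12, which both neutralize its pseudovirus. Whether CHO cells behave similarly, or the alternative readouts carry over, isn't established. For any VRC01-dim pool, gauge expression with an antibody outside the CD4 binding site whose epitope is present, such as 2G12 or PGT121. Compare PGT151 and F105 with it individually, looking for strong PGT151 and weak F105 as support for cleavage. Hold on to dim pools while you do this.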